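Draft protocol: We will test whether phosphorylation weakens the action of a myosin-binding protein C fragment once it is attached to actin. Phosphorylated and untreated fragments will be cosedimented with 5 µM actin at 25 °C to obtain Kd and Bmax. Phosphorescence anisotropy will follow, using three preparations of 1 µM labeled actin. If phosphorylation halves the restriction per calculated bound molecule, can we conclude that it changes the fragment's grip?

Comments: The effect would be observed in one mixture, while the number of molecules responsible would be inferred from another. Constants fitted to a binding curve describe the conditions of that curve, and any failure to hold elsewhere passes straight into a per-molecule result.

Here the inference spans a fivefold dilution of actin. Across that gap, one fragment of this protein can reach only half its predicted occupancy while a related one binds as expected. The evidence is limited and the reason unknown, so we cannot say how phosphorylation would matter. But if only the phosphorylated form fell short, two equally effective molecules would give exactly your proposed result, in all three preparations.

You could not yet claim a changed grip. That requires each form's occupancy under the anisotropy conditions, which no depletion correction can supply. Please amend the draft as follows.

1. Cosediment both forms with 1 µM actin, matching the label, any phalloidin, buffer and temperature to the spectroscopy.
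2. Use 200 µl per tube, which contains as much actin as 40 µl at 5 µM.
3. Cover the entire anisotropy titration, still accounting for depletion in the fits.
4. Plot restriction against these occupancies, and claim altered action only if the forms differ at equal occupancy.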